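One flow cytometry assay is meant to show how well bacteria displaying a binder catch non-infectious virus particles. Its blank uses particles without the binder's target. These can be unusually sticky, probably because their sugars attach to bacterial proteins, and so the corrected capture comes out too low.

A migration assay has similar trouble. Its gradient-free control, with attractant added equally to a collagen drop and its surroundings, can still draw cells outward, possibly because collagen adsorbs the attractant. In both assays, the correction removes something besides true background.

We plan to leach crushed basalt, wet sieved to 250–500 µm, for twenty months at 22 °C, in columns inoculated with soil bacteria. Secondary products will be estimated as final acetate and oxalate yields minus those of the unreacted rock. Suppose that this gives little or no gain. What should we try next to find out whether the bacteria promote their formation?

Before strengthening the treatment, examine what is being subtracted. An overactive reference can cancel a real effect entirely. Our sticky blank is the unreacted basalt, whose fresh fractures and fines probably dissolve in both reagents and are later worn away. The result equals new material minus lost initial extractability, so we could abandon a working inoculum.

A competing sugar can quiet the particle blank, but we have no such fix. Even repeatedly rinsed basalt can yield more fresh than after twenty months of weathering. The subtraction can turn negative and does not measure secondary phases.

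1. Report initial and final acetate-extractable and oxalate-extractable pools, calling their difference a net change in extractability.
2. Run replicated inoculated and uninoculated columns with identical leaching, preferably from the outset.
3. Extract both identically, and take their difference as the relative bacterial effect.
4. Leave secondary formation unresolved unless grain surfaces or element ratios support it independently.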